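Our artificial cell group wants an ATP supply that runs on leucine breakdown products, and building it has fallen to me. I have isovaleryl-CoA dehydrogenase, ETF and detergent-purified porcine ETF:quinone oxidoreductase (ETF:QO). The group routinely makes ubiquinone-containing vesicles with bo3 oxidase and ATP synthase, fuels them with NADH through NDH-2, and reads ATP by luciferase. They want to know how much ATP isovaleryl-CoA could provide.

My main decision is when ETF:QO goes in. Since it binds membranes unaided, I could add it to the group's finished vesicles and probably see respiration. But that route can cost ATP synthesis, apparently by letting protons escape, even where added NDH-2 is harmless. The rough danger level of 0.5 µM rests on limited bacterial evidence, so I can check the porcine protein by titrating it into our NADH assay.

For the real preparation, I'll include it while detergent is still present. I'll treat 4 mg of liposomes with 0.5% cholate on ice for 10 minutes, then add 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO. After 15 minutes at 4 °C in 500 µL, I'll desalt cold, pellet and resuspend.

These vesicles should make as much ATP from NADH as ones lacking ETF:QO. Next I'll try 4 µM each of ETF and dehydrogenase with 5 mm-scale caution set aside in favour of a full 5 mM isovaleryl-CoA, since yields are likely to be low. Oxygen uptake will confirm electron flow, but I'll report only the ATP lost with gramicidin.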